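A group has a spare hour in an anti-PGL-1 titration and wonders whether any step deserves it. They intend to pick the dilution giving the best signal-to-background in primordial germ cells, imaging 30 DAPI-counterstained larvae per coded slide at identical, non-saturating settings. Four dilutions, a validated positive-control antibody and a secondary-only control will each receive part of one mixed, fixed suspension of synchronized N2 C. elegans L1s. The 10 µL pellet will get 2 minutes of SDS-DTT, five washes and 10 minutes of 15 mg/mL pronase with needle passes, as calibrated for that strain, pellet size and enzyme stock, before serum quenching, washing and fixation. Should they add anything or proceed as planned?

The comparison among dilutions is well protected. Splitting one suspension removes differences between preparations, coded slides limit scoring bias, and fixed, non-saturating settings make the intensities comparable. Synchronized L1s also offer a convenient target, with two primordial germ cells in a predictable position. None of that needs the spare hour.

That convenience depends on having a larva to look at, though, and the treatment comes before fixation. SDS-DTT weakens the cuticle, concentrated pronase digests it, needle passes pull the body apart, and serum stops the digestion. How far that goes depends on the exposure, which must be long enough to admit antibody and short enough to leave germ cells among their neighbors. Is there any reason to think that ten minutes will miss that window? A different strain, a different amount of material or a new enzyme stock could shift it, but the group has calibrated this step of its staining procedure for exactly the strain, pellet and stock it will use. Nothing is being carried over to untested conditions.

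Some larvae will still open more than others, and some will break. The pellet contains thousands, however, against the 180 needed for six slides. Because they are mixed and divided only after fixation, every dilution draws on the same range of permeability, and none gains a systematic advantage. The validated antibody will show whether the preparation admits antibody at all, while the secondary-only slide will show how much background arises without a primary.

They should proceed as planned, keeping the ten minutes of pronase and imaging 30 larvae per slide. Nothing needs adding.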